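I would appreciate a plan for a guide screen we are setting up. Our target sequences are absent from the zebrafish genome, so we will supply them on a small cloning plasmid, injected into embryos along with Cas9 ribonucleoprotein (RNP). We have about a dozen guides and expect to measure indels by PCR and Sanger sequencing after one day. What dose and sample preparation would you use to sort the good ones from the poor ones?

Use 3 fmol of RNP, and extract DNA from isolated nuclei. If you simply lyse the embryos, you will detect too little plasmid editing and can mistake good guides for poor ones. My grounds are accumulated bench practice, not a formal comparison, but I would make this your default.

1. Use a pUC19 backbone and dual-guide RNP, for which the method works. At the one-cell stage, place 10 pg of plasmid in the cytoplasm and then the RNP in the yolk.
2. Harvest 20 dechorionated embryos after 24 hours at 28°C. Rinse three times in ice-cold buffer made of 100 mM glycine, 125 mM NaCl, 5 mM MgCl2 and 20 mM HEPES pH 7.6.
3. Disrupt them in 20 μl of buffer and sediment at 10,000×g for 8 minutes at 4°C.
4. Twice, resuspend in 200 μl of cold buffer, underlay with 200 μl of cold 1 M sucrose in PBS, and sediment at 5,000×g for 8 minutes at 4°C.
5. Treat the nuclei with proteinase K, heat-inactivate, amplify from the backbone and sequence.

Order the guides roughly by TIDE score and shortlist the top few.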